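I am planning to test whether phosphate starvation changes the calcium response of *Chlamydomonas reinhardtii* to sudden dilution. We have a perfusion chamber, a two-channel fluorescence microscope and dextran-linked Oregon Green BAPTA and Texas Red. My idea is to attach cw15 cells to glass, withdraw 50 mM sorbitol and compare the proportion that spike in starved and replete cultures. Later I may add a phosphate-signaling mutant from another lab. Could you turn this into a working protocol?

The usual approach is to take a wall-deficient strain as the most osmosensitive and shock it gently, but that would leave even your replete cultures silent. Neither cw15 nor CC3395 spikes detectably under strong hypo-osmotic shock, whereas about half or more of walled cells do. The sensitivity of cw15 to salt does not carry over to dilution. Withdrawing 50 mM sorbitol is also too mild even for walled cells.

1. Change to CC1021 or CC125. This is the essential correction. Budget for a third to a half of replete cells not responding.
2. Load both dyes, attach the cells and record a baseline in flowing buffer.
3. Switch at 3 ml/min to deionized water containing 50 µM CaCl₂. If calcium and pH must stay fixed, instead give at least an hour in buffer plus 100 mM sucrose, then switch to 10% buffer without sucrose, both at 300 µM Ca²⁺ and pH 7.4.
4. Image the cell body at 200-300 ms per frame, then smooth and baseline-correct the green/red ratio.
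5. Count rises greater than 3% that outlast one frame. Spikes average roughly 6%, so require a signal-to-noise ratio of at least 10 in both nutritional groups.

Before committing to the mutant, shock about 20 of its cells and 20 of CC1021 for 60 seconds, with buffer-to-buffer controls. Keep it if it spikes well above its control. If only CC1021 responds, check the mutant's signal-to-noise ratio and dye response, trying 120 mM NaCl in calcium-containing buffer if it lacks a wall. If both checks pass, continue in CC1021 or CC125 instead. You will have learned that the mutant responds poorly, but not whether its phosphate defect is responsible. If either check fails, or neither strain spikes, inspect loading, noise and perfusion before judging.

Begin the starvation series in CC1021 with the near-water shock.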